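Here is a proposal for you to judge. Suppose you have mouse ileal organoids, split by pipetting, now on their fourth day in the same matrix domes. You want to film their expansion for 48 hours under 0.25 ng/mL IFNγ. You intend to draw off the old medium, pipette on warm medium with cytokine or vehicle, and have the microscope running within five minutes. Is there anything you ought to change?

Some of you heard "IFNγ" and "five minutes" and want to build in a pause. Think about when that pause is needed. If you have just torn mouse small-intestinal organoids into fragments, a dose they would normally tolerate can reduce the number that establish. You see fewer organoids, and you may wrongly blame slow growth. That is why, for a growth experiment on fresh fragments, we seed in plain medium and hold off for at least 90 minutes.

Now, when does that clock start? It starts at passage, and these cultures are on day four. They are already established, and all you are doing is exchanging the liquid above them. The five minutes in this proposal is merely how long you take to reach the microscope.

So handle the vehicle wells identically, track each organoid's area against its first frame, and compare the curves in the ordinary way. Put the cytokine in the fresh medium and start filming as planned.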